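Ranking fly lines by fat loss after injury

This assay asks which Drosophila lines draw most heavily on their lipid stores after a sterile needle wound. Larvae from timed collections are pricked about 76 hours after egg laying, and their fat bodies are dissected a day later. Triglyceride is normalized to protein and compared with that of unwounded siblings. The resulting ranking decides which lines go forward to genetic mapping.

Pricking in a PBS drop is customary, but the pressurized larvae regularly expel gut and fat body, so tissue damage could distort the ranking.

1. Puncture under mineral oil, which helps retain the organs.
2. Leave larvae in the oil on ice for ten minutes, since cold probably quiets contractions during sealing.
3. Give unwounded siblings identical oil and chilling so that handling is matched.
4. Reject animals with protruding tissue, then feed the remainder, so that only intact organs are assayed.
5. Check extrusion and next-day survival before scaling up, because oil's advantage is unquantified.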